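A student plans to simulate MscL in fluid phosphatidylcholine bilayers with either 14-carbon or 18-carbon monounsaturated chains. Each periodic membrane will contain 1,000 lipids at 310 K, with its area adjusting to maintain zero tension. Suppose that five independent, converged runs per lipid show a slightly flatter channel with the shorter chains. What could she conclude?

Model answer: Poor sampling is the standard objection, but the supposed difference holds across independent, converged runs.

A small model membrane also raises the question of whether confinement overrides bulk behavior. In nanodiscs, thickness is an unreliable guide: MscL expands in long DSPC and remains closed in shorter DMPC, perhaps because a scant supply of lipid is stretched within the scaffold.

Any such effect requires a rim or an imposed area. Her periodic membrane has no rim, and its area relaxes until the tension is zero, so the lipids adopt their preferred packing.

She can therefore draw the ordinary conclusion. Within her model, the thinner bilayer favors a flatter channel, as expected when a protein adjusts to the hydrophobic thickness around it.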